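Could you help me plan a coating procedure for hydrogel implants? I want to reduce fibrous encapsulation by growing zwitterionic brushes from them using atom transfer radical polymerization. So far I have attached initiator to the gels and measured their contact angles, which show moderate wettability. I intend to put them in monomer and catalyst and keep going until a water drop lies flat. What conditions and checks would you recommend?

Make a short, smooth brush your goal. Growing until a drop lies flat can produce a rough layer micrometres deep, which may become far more heavily encapsulated than the original gel.

The essential change is to dissolve free, sacrificial initiator in the reaction mixture. Chain length is then approximately conversion × [monomer]/[free initiator]. Using 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate gives about ten repeat units at high conversion. You can obtain the conversion by following the vinyl NMR signal against an internal standard.

After washing, verify the graft by elemental surface analysis, looking for phosphorus if you use a phosphorylcholine monomer. A good coating may shift the contact angle by only a few degrees. Next, run optical profilometry on coated and bare gels without changing the settings. Accept a batch that is no rougher than the bare material, and remake it with more free initiator if roughness has risen severalfold.

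Roughness is the likely culprit, although it has not been isolated experimentally, so finish by comparing capsules on coated and bare implants in your own model.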